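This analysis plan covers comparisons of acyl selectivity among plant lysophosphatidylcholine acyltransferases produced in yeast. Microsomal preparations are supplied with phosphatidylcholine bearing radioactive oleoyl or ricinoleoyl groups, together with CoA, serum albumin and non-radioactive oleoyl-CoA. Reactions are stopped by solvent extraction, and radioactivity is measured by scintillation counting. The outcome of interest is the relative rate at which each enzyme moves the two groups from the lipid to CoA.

Count the free fatty acids in the chloroform phase as product, alongside acyl-CoA. Nearly all transferred ricinoleate ends up there, because yeast hydrolyses its CoA ester at about five times the oleoyl-CoA rate and albumin effectively protects only oleoyl-CoA. The non-radioactive pool does not prevent this. An endpoint based solely on acyl-CoA can therefore put the substrates in the wrong order.

Resolve the free acids by thin-layer chromatography. Retain the aqueous phase with the denatured albumin, wash three times with chloroform, and saponify. Acidify, extract, separate and count those fatty acids to obtain acyl-CoA values.

Define transfer for each group as (acyl-CoA dpm + free acid dpm − empty-vector dpm) / specific radioactivity, and report selectivity as ricinoleate transfer divided by oleate transfer.

Accept that ratio only when the CoA scavenger DTNB, added in excess over free thiols, suppresses both products to traces. Release that continues indicates phospholipase activity. Verify each ester's stability with empty-vector microsomes at the working albumin concentration, and repeat that check for any new host or unusual fatty acid.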